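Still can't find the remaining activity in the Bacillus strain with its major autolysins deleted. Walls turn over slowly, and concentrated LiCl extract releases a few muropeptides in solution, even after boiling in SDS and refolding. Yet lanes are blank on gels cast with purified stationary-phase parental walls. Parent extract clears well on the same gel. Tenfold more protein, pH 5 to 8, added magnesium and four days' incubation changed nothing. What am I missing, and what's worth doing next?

My best bet is that your heavily cross-linked walls hold together despite being cut. The enzyme survives SDS, and releasing a few muropeptides takes far less digestion than making a band.

1. Weaken the substrate. Cast gels with 0.2% autoclaved exponential-phase cells of a less cross-linked derivative of your strain, such as a class A penicillin-binding protein mutant. This can reveal a hidden enzyme in Enterococcus but may not in Bacillus, so confirm a higher muropeptide monomer fraction and run identically prepared parental cells alongside.
2. Test substrates in gels and solution, with and without HF removal of teichoic acid, since stripping can boost or abolish activity. Cast purified walls at about 0.05%.
3. If lanes stay blank, abandon zymograms. Fractionate the extract by cation exchange, follow muropeptide release, and identify candidates by mass spectrometry. The products should indicate the bond cut.
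4. Electrophoresis could also separate partners that refold together in your tube. If fractionation loses activity, recombine fractions.

Include walls-only blanks. Check whether CwlO and LytE homologues remain, and confirm candidates by depletion, since losing both is lethal in B. subtilis.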